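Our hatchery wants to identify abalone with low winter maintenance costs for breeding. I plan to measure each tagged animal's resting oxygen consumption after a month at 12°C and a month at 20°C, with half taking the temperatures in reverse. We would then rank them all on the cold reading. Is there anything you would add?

Add a pilot. Killifish acclimated and tested warm first use less oxygen after a cold month than cold starters do, which might reflect unfinished acclimation. Their warm rates show no clear difference. Anything similar in abalone would have you selecting breeders partly for their schedule, however evenly you split them.

Keep 15 abalone cold while 15 matched animals complete your warm-first sequence, then measure all at 12°C on the same days. Proceed if the gap's confidence interval excludes anything that would alter your selection. Otherwise, try measuring every candidate cold first, after eight weeks at 12°C.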